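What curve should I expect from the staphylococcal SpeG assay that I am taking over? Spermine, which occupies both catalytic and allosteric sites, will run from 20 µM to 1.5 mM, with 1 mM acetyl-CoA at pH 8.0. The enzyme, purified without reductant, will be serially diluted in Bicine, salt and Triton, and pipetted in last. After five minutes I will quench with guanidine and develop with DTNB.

Background colour from DTT is the familiar trouble with DTNB, but this preparation contains no reductant.

More interesting is that one molecule is both reactant and effector, and is missing from all the dilution tubes. Proteins can be slow to adopt the form that an effector favours. If they have not done so when timing begins, the curve mixes activation with catalysis, and the fitted constants describe neither cleanly.

Spermine orders a loop in SpeG and shifts its oligomeric state, which is probably such an activation. I couldn't deduce the size of the effect, but this enzyme is known to give low turnover, millimolar half-saturation and a sigmoidal spermine curve when it starts free of polyamine. That is what I should expect, and my range may never reach a plateau. I would be describing a feeble, cooperative enzyme, with an efficiency perhaps three orders of magnitude below the primed value, although priming may not account for the entire gap.

I am changing the protocol so that SpeG is never diluted without spermine. It goes to 100 µg/mL in 4 mM, then to 40 nM in 0.4 mM, then twentyfold into double each final concentration, with 10 µM carryover included in my final values. I will pre-incubate until extra time makes no difference, and start with an equal volume of 2 mM acetyl-CoA. Five minutes could now exhaust the low wells, so I will cut time or enzyme to approach 10% consumption. Handled this way, it should give a hyperbola that is half-maximal near 60–70 µM.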